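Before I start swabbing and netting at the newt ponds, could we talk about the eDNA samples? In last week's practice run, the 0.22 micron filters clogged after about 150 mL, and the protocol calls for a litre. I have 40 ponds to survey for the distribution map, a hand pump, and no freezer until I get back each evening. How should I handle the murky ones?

Use a coarser filter and preserve it at the pond. Clogging at 150 mL is normal for 0.22 micron filters, and larger pores still catch much of the newt DNA. Agree the change with your lab, then treat all 40 ponds alike.

1. Collect water before netting, from the bank, pooling about 20 subsamples without stirring up sediment.
2. Use large-area 0.45 micron capsules or roughly 1 micron glass fibre filters, trying them on your murkiest pond first.
3. If flow slows to drips, change filters, up to three per pond, for the lab to pool. Record the volume, since negatives from small samples are weaker.
4. Pump out the remaining water and add Longmire's buffer or molecular grade ethanol. Either will keep the DNA until evening in a cool box.
5. Use fresh gloves and sampling kit at each pond, run a daily blank, and disinfect boots and nets to avoid spreading chytrid.

If you must keep the 0.22 filters, add a coarse prefilter and preserve that too. For unfilterable ponds, add 15 mL of water to 1.5 mL of 3 M sodium acetate and 33 mL of ethanol, six tubes per pond. Regulatory great crested newt surveys may prescribe their own method, so check first.

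Ask the lab to test for inhibition, as murky water can give false negatives.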